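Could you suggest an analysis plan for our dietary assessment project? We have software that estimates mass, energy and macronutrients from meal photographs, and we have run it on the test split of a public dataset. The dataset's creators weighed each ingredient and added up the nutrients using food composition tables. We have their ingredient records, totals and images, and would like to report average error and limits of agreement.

Put your predictions aside and audit the reference values first. Gross weight errors in under 1% of meals can widen agreement limits severalfold, so immediate scoring could mostly measure recording mistakes.

1. For every split and target, list quartiles, standard deviation and extremes. Skew is expected, but a serving of several kilograms needs explaining.
2. Compare ingredient weights with normal portions and confirm that they add up to the totals. A believable meal mass can conceal a corrupt ingredient.
3. View the flagged meals. Change a weight only on independent evidence, then recalculate mass and all nutrients. Retain real large servings, exclude irreparable records from the corrected copy, and log each decision.
4. Score identical predictions against both copies. With d = prediction − reference, mean absolute error (MAE) is mean(|d|), percentage error is 100 × MAE divided by that copy's reference mean, and Bland–Altman limits are mean(d) ± 1.96 × SD(d).

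Publish both, with counts of changes and exclusions. The original allows comparison with other papers, and the corrected better describes your software. If the audit finds nothing, score once.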